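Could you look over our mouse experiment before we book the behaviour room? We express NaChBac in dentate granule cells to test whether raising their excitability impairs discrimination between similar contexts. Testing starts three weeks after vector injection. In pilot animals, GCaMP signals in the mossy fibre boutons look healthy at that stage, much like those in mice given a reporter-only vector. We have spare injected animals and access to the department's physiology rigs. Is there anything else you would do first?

Bouton signals arise when depolarisation opens calcium channels, so their size depends on the voltage waveform and local calcium handling as well as on spike number. NaChBac produces slow depolarisations that probably admit calcium themselves, and weeks of expression leave time for compensation. In fly Kenyon cells, terminals can look normal while firing is almost gone. NaChBac does excite some other neurons, so you need to find out which way yours have gone.

1. Record from granule cell somata in whole-cell mode at three weeks, ideally in vivo. Matching the behavioural time point is essential. Aim for about ten cells per group, spread across mice, with reporter-only controls injected on the same schedule.
2. Deliver one-second current steps from a common holding potential. A starting recipe is −60 mV, with steps from −40 to +100 pA in 10 pA increments. Those settings suit fly neurons, so adapt them until your controls fire dependably.
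3. Plot firing rate against current, because this curve decides the matter. Inspect the traces and accept only brief, sharp spikes, keeping a separate tally of plateaus over 100 ms. Compare maximum rate and input resistance too. Similar resistances make leaky recordings an unlikely explanation for lost spikes.
4. Check that the channel conducts, using voltage steps from −100 mV to as high as +30 mV. Smooth with a 50 ms moving median, subtract the final 100 ms current, and measure the inward peak within the first 100 ms. Repeat the analysis without leaky cells. The fly cutoff of 0.8 GΩ will need lowering for mature granule cells.
5. For corroboration, or if patching proves impossible, image evoked responses in the cell layer. Average ΔF/F over every soma, with no response threshold.

Book the room if the firing curve has shifted upwards. If it has dropped, any behavioural deficit cannot be credited to hyperexcitability, and you should choose another tool and test it likewise.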